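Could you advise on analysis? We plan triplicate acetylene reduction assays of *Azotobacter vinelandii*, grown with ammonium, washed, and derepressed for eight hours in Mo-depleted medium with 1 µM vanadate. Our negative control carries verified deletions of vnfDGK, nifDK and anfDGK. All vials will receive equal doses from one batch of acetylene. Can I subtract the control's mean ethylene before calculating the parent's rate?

Ethylene contaminating the acetylene is the usual concern, but equal doses from one batch put the same amount in every vial.

A subtler issue is using a mutant to define zero. If it has another way to make the product, subtraction removes real activity. In your medium, a strain lacking just vnfDGK and anfDGK can produce as much ethylene as its parent, with the same ethane fraction. It accumulates NifDK, which plausibly accepts the vanadium cofactor.

That route needs NifDK protein, however, and your control lacks those genes too. With the catalytic components of all three nitrogenases gone, there is no nitrogenase left to receive any cofactor.

Go ahead and subtract the control's mean, carry its uncertainty through as usual, and normalise to time, culture volume and OD600.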